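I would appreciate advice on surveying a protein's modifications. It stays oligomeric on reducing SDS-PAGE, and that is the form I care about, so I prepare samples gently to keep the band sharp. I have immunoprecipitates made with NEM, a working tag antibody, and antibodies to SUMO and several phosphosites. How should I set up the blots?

Keep one gentle preparation for reference, and deliberately dissociate the remainder. SDS-resistant oligomers can hide SUMO and certain phosphosites on a blot even when other antibodies work well.

Incubate the beads at length in reducing 2× SDS loading buffer. Conditions must be found empirically, so sample between 5 and 60 minutes at 95°C and use the earliest point where almost all oligomer has reappeared as monomer. Probe both preparations with every antibody, looking for signal gained on release. Trust a blank only with successful conversion and a visible positive control.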